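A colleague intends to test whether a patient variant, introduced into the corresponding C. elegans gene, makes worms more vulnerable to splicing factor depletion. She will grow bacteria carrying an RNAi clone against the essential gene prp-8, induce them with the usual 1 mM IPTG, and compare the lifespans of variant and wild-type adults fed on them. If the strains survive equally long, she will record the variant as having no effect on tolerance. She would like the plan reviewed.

Survival curves in this assay arise from both the worm's tolerance and the strength of the knockdown, so matching curves need not mean matching tolerance. Adult gcn-2 mutants on rrt-1 RNAi illustrate the danger. They die about as soon as wild type after induction at 1 mM, but some 10% earlier than wild type after induction at 0.25 mM. Incomplete inactivation of the target may be what lets the difference show.

Whether prp-8 and this variant follow that pattern is something her experiment should settle. She should split the RNAi and empty-vector cultures, induce one portion of each with 0.25 mM and the other with 1 mM, and then seed the plates. Both strains should go onto all four foods at once, with approximately 100 worms per group on multiple plates.

At each concentration, she should ask whether the variant loses a larger share of its empty-vector lifespan than wild type does. Short lives are acceptable provided the strains separate. I recommend proceeding with both doses and keeping the lower one if it distinguishes the strains better on repetition.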